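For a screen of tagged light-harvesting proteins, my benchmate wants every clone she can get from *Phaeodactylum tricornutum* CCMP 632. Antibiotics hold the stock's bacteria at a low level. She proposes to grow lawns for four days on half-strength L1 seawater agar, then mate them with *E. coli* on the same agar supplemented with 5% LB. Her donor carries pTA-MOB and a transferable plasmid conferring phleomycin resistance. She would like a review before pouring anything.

The change that matters most is to put LB in the lawn plates too. In this strain, maintained on antibiotics, four days with 5% LB yields over twice as many cells, and those cells give over twice as many colonies for the same number mated. Leaving broth out seems natural for a photosynthetic organism, but it would cost her more than half her clones. Concentrating extra cells from plain plates would leave the lower yield per cell uncorrected.

I would revise the procedure as follows.

1. Pour 1% agar in half-strength L1 with 5% LB, making enough for both growth and mating.
2. Grow the lawns on it for four days at 18°C, with 14 hours of light a day. Collect and count the cells, and adjust them to 5 × 10⁸ per mL.
3. Grow 50 mL of donor to an OD600 of 0.8–1.0. Pellet it and resuspend in 600 µL of SOC medium.
4. Combine 200 µL of each suspension, spread on a fresh plate, and hold in darkness at 30°C for 90 minutes.
5. Return the plate to growth conditions for two days. Selecting straight away leaves almost no colonies.
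6. Wash the cells off in L1 and spread a portion on half-strength L1 agar with 20 µg/mL phleomycin and no LB. Pick colonies after 7–10 days.

She might reasonably ask, "Is that guaranteed with my constructs?"

The exact multiple isn't, because it can shift with the plasmid or donor. However, her strain and its upkeep are the very ones in which the benefit occurs. Whether LB acts on the diatom itself or through the remaining bacteria is unsettled, but the procedure is identical in both cases. New constructs do not call for a pilot, so she should pour the LB growth plates and start the screen.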